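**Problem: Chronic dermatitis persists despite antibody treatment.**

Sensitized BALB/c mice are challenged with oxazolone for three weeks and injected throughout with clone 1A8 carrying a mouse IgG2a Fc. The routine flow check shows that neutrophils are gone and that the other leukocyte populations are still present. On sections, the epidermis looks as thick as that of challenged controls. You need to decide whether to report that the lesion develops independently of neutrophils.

**Possible cause:** Your check looked only for losses. Murinized 1A8 can eliminate neutrophils while increasing monocytes in blood and inflamed skin, and those cells might sustain the lesion.

**Remedy:**

1. Pair every depleting antibody with its own oxazolone-challenged isotype group.
2. Collect blood before treatment, 24 hours after each injection and immediately before the next. Harvest skin at the end.
3. Leave Ly6G out of the gating, because the injected antibody masks it. Within live CD45+ CD11b+ cells, take neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Take monocytes as CD115-positive in blood and Ly6C-high in skin.
4. Express both populations per microliter and per fixed skin area, and calculate treated-to-isotype ratios with confidence intervals. Avoid percentages, since losing a fraction f of leukocytes multiplies all other shares by 1/(1−f).
5. Accept the regimen only if neutrophils stay down and monocytes show no material change in either compartment, relative to control variability. A wide interval does not pass.
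6. If monocytes increase, rerun with another regimen, such as rat 1A8, and recount both populations. Rat antibody is weaker, especially with long courses or in C57BL/6 mice, and is not guaranteed to spare monocytes. If it fails, apply the same checks to genetic neutropenia.

**Reading the rerun:** Persistent thickening under both regimens argues against a neutrophil role, provided both substantially lowered skin neutrophils. Improvement under both supports a role. Improvement with rat antibody alone suggests monocyte compensation, whereas improvement with murinized antibody alone could reflect either deeper depletion or extra monocytes.

**Caution:** Evidence for the difference between these antibodies is limited, and the extra monocytes have not been shown to alter thickening. Let your own counts decide. If they are stable, this concern calls for no rerun.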